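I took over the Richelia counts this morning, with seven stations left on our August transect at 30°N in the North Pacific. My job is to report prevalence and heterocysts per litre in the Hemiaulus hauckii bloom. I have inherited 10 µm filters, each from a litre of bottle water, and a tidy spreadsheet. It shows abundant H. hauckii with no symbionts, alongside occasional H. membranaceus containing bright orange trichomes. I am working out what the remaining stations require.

Those zeros need checking, however good H. membranaceus looks. In H. hauckii, red-fluorescing Richelia can occupy nearly every cell yet stay invisible on filters. At each stop I need freshly netted, living chains on glass. I will count the cells, crush them gently, and search the spread contents for trichomes with terminal heterocysts, accepting red as readily as orange. The filters still give me hosts per litre. Multiplying that by the positive fraction and the mean heterocysts per positive host gives my abundance. I will mark the earlier zeros as unverified.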